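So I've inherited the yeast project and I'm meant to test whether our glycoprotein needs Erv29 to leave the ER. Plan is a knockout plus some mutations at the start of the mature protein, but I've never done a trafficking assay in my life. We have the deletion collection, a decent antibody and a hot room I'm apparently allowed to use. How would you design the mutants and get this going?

I'd compare wild type and erv29Δ by western first, then confirm with a pulse-chase. Verify the collection strain by PCR and add back ERV29 on a centromeric plasmid as your rescue. Blot cells and medium with and without Endo H, looking for accumulation of the compact ER form. Yeast Golgi glycans stay Endo H sensitive, so follow their size increase or secretion.

Erv29 favours hydrophobic residues at mature positions one and three, often with proline between them. Make single aspartate substitutions at one and three, plus a mutant with all three positions acidic. Check each in SignalP, since altered cleavage also causes retention, and express them from the native promoter on centromeric plasmids, with the endogenous gene deleted if there is one.

If an N-glycosylation site immediately follows, acidic substitutions may prevent its use. This varies and may not apply in yeast, so check whether a mutant's ER form runs faster and Endo H removes the difference. If so, test an asparagine to glutamine mutant at that site, since glycan loss alone could slow export.

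Once you have radiation training, label mid-log cells in methionine-free medium for five minutes at 30°C, using about 25 µCi of sulfur-35 methionine per OD unit. Chase with excess cold methionine and cysteine, stopping 2 OD units in ice-cold 20 mM azide at 0, 5, 10, 20 and 40 minutes. Immunoprecipitate from cells and medium. Choose BY4742 if available, as BY4741 needs methionine.

Practise on carboxypeptidase Y, whose ER form lingers in erv29Δ. A true binding mutant should exit slowly in wild type and be no slower than the unmutated protein in the knockout.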